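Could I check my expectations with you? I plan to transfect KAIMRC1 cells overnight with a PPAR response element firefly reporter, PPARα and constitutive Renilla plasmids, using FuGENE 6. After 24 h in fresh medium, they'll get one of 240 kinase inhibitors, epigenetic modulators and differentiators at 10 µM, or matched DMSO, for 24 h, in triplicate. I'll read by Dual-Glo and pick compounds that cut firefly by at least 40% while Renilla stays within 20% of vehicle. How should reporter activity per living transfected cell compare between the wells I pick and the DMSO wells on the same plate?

Let's start with what each signal tells us. Firefly reflects both reporter expression and the number of surviving transfected cells, while Renilla roughly tracks those same cells. At 10 µM for 24 hours, some of these compounds will certainly be toxic, so could we just be picking dying wells? If we lost 40% of the cells, Renilla should fall by about as much, and we would reject that well. Renilla released from dead cells could linger in the medium, or an epigenetic compound could boost its promoter, but either would have to hide a substantial loss. That might explain an occasional hit, but probably not most.

Now let's take our least favourable case, with firefly at 0.6 of vehicle and Renilla at 0.8. The ratio is 0.75, so the permitted cell loss cannot account for the whole drop. With Renilla unchanged we get 0.6, and at 1.2 we get 0.5.

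We should therefore expect lower reporter activity per living transfected cell in the picked wells than in the DMSO wells, by at least about 25% and typically by 40% or more. Whether each hit acts through PPARα or on firefly luciferase itself is a question for follow-up with a constitutive firefly reporter.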